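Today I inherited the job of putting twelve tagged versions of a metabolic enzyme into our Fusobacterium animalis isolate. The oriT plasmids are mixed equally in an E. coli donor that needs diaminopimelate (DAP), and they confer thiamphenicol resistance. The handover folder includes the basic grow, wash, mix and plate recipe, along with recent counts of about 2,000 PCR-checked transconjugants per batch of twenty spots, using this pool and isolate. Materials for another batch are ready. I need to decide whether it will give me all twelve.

The key step is to compare the yield I already have with the number I need. For k equally represented plasmids, about k × ln(20k) independent transconjugants give a 95% chance of a full set. Twelve require about 66. A routine batch supplies around thirty times that many colonies, so even if only a fifth were independent, I would have plenty.

Trouble with F. animalis arises when its low transfer frequency, typically 10^-8 to 10^-7 per recipient, leaves the planned mating short of the required count. Then I would scale up and try ethanol on the recipient beforehand. But the counts in the folder apply to this very pool, isolate and batch size, and they show no shortfall. An extra treatment would need its own survival checks to provide colonies I have no use for. I'll run the recipe as written.

The donor gets about 9 hours of growth. The recipient gets about 6, anaerobically, in tryptic soy broth supplemented with hemin at 5 µg/mL and menadione at 1 µg/mL. I'll keep the established cell numbers and mixing ratio, collect both cultures for 5 minutes at 3,500 × g, and wash them in medium without antibiotics.

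Each mixture goes into 1 mL of supplemented broth for a 5-minute spin at 1,500 × g. I'll spot the pellets on Columbia agar containing hemin, menadione and 300 µM DAP, and leave them in the anaerobic incubator at 37°C for 18 to 20 hours. Selection will also be anaerobic, with thiamphenicol at 5 µg/mL and no DAP.

I'll plate the spots separately and pick 96 colonies across all twenty to limit siblings. After genotyping, I'll restreak and freeze each version. If one hasn't turned up, I can go back to the plates and pick more.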